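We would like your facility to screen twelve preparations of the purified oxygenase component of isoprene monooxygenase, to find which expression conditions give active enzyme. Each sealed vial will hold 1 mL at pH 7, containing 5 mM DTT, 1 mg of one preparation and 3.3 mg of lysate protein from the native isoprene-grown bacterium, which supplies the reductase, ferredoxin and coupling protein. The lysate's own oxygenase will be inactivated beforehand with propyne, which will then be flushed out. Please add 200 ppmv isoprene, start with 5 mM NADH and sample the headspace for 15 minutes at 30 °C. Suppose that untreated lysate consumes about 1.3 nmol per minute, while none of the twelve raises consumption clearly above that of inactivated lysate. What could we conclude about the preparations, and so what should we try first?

Would twelve negatives tell me that all twelve preparations are dead? Only if this mixture could reveal a live one. Untreated lysate shows that the native system works, but not that added oxygenase can recruit its partners after propyne treatment.

Is detection the problem? The untreated rate gives 1.3 × 15, or about 20 nmol consumed, which is evidently measurable, although a small fraction of that might be missed. The same control argues against unsuitable pH, temperature, DTT or NADH supply.

Could propyne linger? It could, and it would attack fresh enzyme, but it is very volatile and is being flushed out. Its reactive product should mainly damage the oxygenase that made it, largely sparing the other components.

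Are those components then free? Not necessarily. Inactivation leaves the native oxygenase in the vial, where it may still bind coupling protein and ferredoxin. The added enzyme must compete for a supply that was matched to the native enzyme and has been greatly diluted by lysis.

Wouldn't a whole milligram win that competition? It might take a good share, but it brings no partners of its own. If turnover needs coupling protein and reduced ferredoxin to serve the same active site, excess oxygenase can spread them too thinly. Adding more could then leave the rate unchanged or even lower it.

Could every preparation have lost its iron or misfolded? Certainly, especially with a shared purification, but a shortage of partners would give the same result, and changing expression conditions would not distinguish the two.

So what would I conclude and try? I would call the preparations untested for activity, and first repeat the assay on one or two with added purified coupling protein and ferredoxin, in molar excess over total oxygenase, plus reductase if available. My one control would be identically supplemented inactivated lysate without a preparation. I expect competent oxygenase to rise above that blank. I am confident that the original screen would be inconclusive, but only moderately confident that partner shortage is the cause.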